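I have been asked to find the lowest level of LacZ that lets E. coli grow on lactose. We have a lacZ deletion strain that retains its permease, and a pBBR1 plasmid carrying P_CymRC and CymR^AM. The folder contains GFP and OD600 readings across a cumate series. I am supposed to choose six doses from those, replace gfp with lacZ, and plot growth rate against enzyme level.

A threshold can only be found if my lowest setting falls below it, so everything depends on the off state. That makes this repressor a poor starting point. On pBBR1, its S110G and A171V substitutions raise uninduced expression and squeeze the response into lower cumate doses. The cells might grow before I add anything.

I will first restore both Ser110 and Ala171, keeping P_CymRC and the codon-optimized cassette. This combination should be tighter than either the evolved or the canonical circuit. Copy number and repressor abundance could change that order, so I will check all three on our backbone.

The six doses must then come from a new curve, covering solvent alone and a few micromolar to about 200 µM, or higher if output is still rising. Expression is (fluorescence − blank fluorescence)/(OD600 − blank OD600).

Dark GFP wells will not prove that LacZ is off. I need a western blot, followed by an assay of uninduced activity against an enzyme-free control. If residual activity supports growth, I will try single-copy integration and retest before estimating the threshold.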